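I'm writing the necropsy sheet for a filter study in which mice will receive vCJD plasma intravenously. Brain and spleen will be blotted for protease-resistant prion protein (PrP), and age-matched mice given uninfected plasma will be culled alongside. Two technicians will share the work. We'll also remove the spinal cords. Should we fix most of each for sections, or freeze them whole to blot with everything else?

Most people would worry about mistaking old age for disease, but your matched controls provide that baseline.

Notice instead that freezing everything leaves one way of seeing the target. Any form invisible to that method stays invisible however many samples you run. In magnetic resonance measurements of red cell calcium, one calcium-bearing form, probably protein-bound, vanishes into the baseline at room temperature, and uptake reads low until conditions are changed.

Your equivalent is spinal PrP that shows in sections but not on blots. Missing it undercounts transmission and could overrate the filter.

So fix the cord. After intravenous plasma, cord immunohistochemistry can be the only positive PrP test, even in healthy-looking survivors. Fix cervical, thoracic and lumbar lengths with their dorsal roots, since lesions can be segmental, and freeze only short intervening pieces. Stain every animal's cord regardless of its blots. Fix half of each brain too, because some sick mice have transmissible disease with lesions but no detectable abnormal PrP. Add a box for limb and tail weakness, and record unexplained signs or lesions as suspected atypical disease.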